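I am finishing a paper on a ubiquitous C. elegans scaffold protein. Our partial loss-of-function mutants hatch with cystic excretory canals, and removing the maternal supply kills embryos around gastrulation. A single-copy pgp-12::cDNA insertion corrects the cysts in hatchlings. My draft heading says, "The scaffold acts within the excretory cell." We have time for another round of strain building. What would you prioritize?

Rescue like yours arises when the transgene supplies protein wherever it is needed before hatching. That could be the excretory cell or another tissue, because pgp-12 and glt-3 reporters both show additional embryonic expression. That observation is qualitative, and your insertion may differ, but single copy does not guarantee specificity.

1. Most importantly, examine whole embryos carrying a single-copy reporter of your fragment, through to hatching.
2. If expression is broader, rescue again using the 785 bp preceding the T28H11.8 start codon. It appears excretory-specific from the threefold stage onward, so failure could simply reflect late onset.
3. Test necessity by expressing ZIF-1 from that promoter and tagging the endogenous scaffold with ZF1. Build this in zif-1(gk117), since your protein is needed early, when endogenous ZIF-1 would remove it from somatic cells.
4. Verify that depletion spares neighboring cells, and that both the tag without driver and the driver without tag permit normal hatching and canals.

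Until then, write "consistent with action in the excretory cell" and acknowledge possible contributions from other embryonic tissues.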